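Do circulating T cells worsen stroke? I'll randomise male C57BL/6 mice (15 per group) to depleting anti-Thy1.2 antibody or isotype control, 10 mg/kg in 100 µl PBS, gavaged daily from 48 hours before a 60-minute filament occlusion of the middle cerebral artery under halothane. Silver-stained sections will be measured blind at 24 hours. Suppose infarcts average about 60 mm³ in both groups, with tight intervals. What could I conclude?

You could conclude only that gavaging this antibody does not appreciably change infarct size at 24 hours. The role of T cells would remain untested.

Could the oral route simply weaken the effect? It would almost certainly abolish it. Anti-Thy1.2 must reach the circulation intact, and adult mice digest swallowed IgG and absorb very little whole. Both groups would therefore enter surgery with essentially normal T cell numbers, giving matching infarcts whether or not T cells matter. Tight intervals cannot rescue that comparison.

Give both antibodies intraperitoneally or intravenously instead, and confirm depletion before occlusion by counting blood CD3-positive cells, since bound antibody can mask Thy1.2 staining.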